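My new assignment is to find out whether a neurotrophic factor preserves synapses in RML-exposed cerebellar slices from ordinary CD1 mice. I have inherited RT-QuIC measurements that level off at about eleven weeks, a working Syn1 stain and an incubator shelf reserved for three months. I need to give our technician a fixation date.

The plateau only tells me when prions stop increasing. Wild-type slices can degenerate on roughly the mouse's own schedule, so detectable synapse loss probably needs another nine to ten weeks. Fixing at three months could leave nothing to rescue. Good slices survive 24 weeks, so I will extend the reservation and fix most on days 140 and 168, with day 168 primary. Because those dates are thinly supported, I will confirm that untreated infected slices have less Syn1 than age-matched mocks before crediting or dismissing the factor.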